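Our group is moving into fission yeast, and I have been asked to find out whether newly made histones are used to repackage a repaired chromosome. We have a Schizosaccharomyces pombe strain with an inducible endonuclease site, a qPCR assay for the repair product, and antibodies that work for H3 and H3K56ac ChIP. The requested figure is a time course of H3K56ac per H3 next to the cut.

Above all, I need parallel cultures with and without a sirtuin inhibitor, added before reassembly and kept in through the last harvest. In budding yeast, sirtuins appear to take H3K56ac off repaired chromatin so promptly that the ratio barely moves, even with an active checkpoint. An untreated time course could likewise miss deposition here. That idea has narrow support and may not transfer to pombe, so my paired cultures will have to test it.

I'll start from the budding yeast dose of 25 mM nicotinamide, checking that our cells tolerate it and that bulk H3K56ac responds on an immunoblot. Next I'll time cutting and repair under both conditions. Harvests should include an uncut baseline and be closely spaced around the first repair product. The budding yeast signal dies away even with inhibitor, possibly through histone exchange, so I won't trust a single endpoint.

I'll divide each lysate between the two antibodies and amplify a site roughly 0.6 kb from the cut, along with an unbroken control region. For each, I'll follow R = (H3K56ac IP/input)/(H3 IP/input) relative to baseline. Keeping the two curves separate will reveal any genome-wide increase. To see whether the drug changes damage signaling, I'll follow Chk1 phosphorylation, which serves here as Rad53 would in budding yeast.

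A brief, local increase seen only with nicotinamide would suggest that the mark is deposited and then quickly removed, although it wouldn't identify the enzyme. An increase in both cultures would mean that removal hides less in this system. If neither rises, I'll revisit inhibitor activity, verify the antibody with an rtt109 deletion, and consider whether transcription has put enough H3K56ac there to mask a small change. Whatever the acetylation curves do, my evidence for repackaging will be the fall and return of total H3.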